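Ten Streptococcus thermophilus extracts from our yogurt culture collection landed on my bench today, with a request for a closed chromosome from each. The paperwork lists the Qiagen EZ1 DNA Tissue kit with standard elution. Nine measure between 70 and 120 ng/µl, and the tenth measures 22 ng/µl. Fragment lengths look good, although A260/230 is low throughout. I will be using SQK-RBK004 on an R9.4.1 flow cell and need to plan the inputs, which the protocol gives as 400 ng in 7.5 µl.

Extracts like these arise when the robot captures DNA on magnetic particles and releases it into its own elution buffer. The concentration describes only the DNA, while the buffer pulls down A260/230 and travels with every microlitre I pipette. Beyond 2 µl, that buffer reportedly interferes with rapid library preparation, and sodium azide is the proposed culprit. Even my strongest extract would need 3.3 µl to reach 400 ng, so I would rather miss the target.

First, I will verify that nobody has transferred these into another liquid. I can allow 7.5 µl of DNA in water, but only 2 µl in EZ1 buffer.

Next, I will calculate 400 divided by each concentration and use that volume or the allowance, whichever is lower. Every tube hits the allowance, so the mix is 2 µl of extract with 5.5 µl of nuclease-free water.

Then I will multiply volume by concentration. Nine samples provide 140 to 240 ng, above the roughly 125 ng from which a chromosome can close. They can go straight in. Cleaning them just to improve a ratio would take time and lose DNA with no expected gain.

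The tenth provides only 44 ng. That might work, but it is far enough below the guide that I will exchange its buffer. I will add an equal volume of AMPure beads, mix by flicking, wash, and elute in about 20 µl of water. After measuring it again, I can recalculate with the 7.5 µl allowance.

Finally, I will review each barcode, aiming for at least 50×. My warning signs are depth below about 30×, mean reads shorter than 2 kb or read N50 below 3.2 kb. Anything Flye leaves open gets a second assembler, though repeats may still prevent closure.

Evidence for the 2 µl figure is slight, so my two spare barcodes will carry a larger volume and a bead-cleaned portion of one strong extract for comparison.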